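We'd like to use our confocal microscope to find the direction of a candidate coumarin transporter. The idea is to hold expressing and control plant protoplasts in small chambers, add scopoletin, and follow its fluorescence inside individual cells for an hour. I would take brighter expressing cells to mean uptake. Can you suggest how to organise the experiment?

Pair the imaging with a chemical inventory. Plant cells can glycosylate coumarins, and the products need not fluoresce like the parent, so brightness may not track the amount retained. Even a perfect reading of the parent can mislead. In fraxetin-fed BY-2 cells, the exporter NtPDR3 can leave more free compound inside alongside roughly fivefold less glycoside. Your system is different, but that warrants a check.

Before imaging, examine fed and unfed protoplasts by LC-MS for conjugates, allowing 162.053 Da per hexose. Then set up parallel suspensions of both lines with matched density and treatment. At your imaging endpoint, gently separate protoplasts from the bath and freeze both. Extract the protoplasts in acidified methanol and quantify scopoletin plus any conjugates in both fractions against standards.

Divide the moles inside by the moles inside and outside together. Compare that combined amount with the dose too, so that uneven losses don't fool you.

Use the images for timing and location. If expressing protoplasts keep a smaller fraction and their bath holds more, work on the basis of export, however bright they look, and seek independent confirmation.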